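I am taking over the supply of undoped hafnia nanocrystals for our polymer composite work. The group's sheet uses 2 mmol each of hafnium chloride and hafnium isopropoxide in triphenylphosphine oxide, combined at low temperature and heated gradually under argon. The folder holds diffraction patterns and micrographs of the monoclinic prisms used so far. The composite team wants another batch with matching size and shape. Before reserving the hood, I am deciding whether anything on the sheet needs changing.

I remember that heating history matters for these precursors in trioctylphosphine oxide. In that solvent, a slow ramp gives monoclinic rods, and getting tetragonal dots means dropping the solids into liquid already at 340–390 °C. Our sheet, though, specifies triphenylphosphine oxide. It gives monoclinic prisms either way, and hot addition makes essentially no difference to their size or shape. Prisms are what the team uses, so I will keep the ordinary ramp.

1. I will check the full name on the solvent bottle, since the two names are easily confused, and degas the amount given on the sheet.
2. In the glovebox, I will weigh 0.64 g of HfCl4 and 0.95 g of hafnium isopropoxide isopropanol adduct. I will carry them out sealed to keep moisture away.
3. I will combine them with the solvent under argon at the usual starting temperature. The flask will sit behind a shield and vent into the hood, because the vapors can be flammable and corrosive.
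4. Stirring vigorously once the mixture is molten, I will follow the written ramp, final temperature and hold time. I will log the actual temperatures in case I need to trace a difference later.
5. I will cool and wash the product by the group's established procedure, so that the particle surfaces are treated as they were before.
6. I will record an X-ray pattern and compare it with the monoclinic patterns in the folder.
7. I will measure a few hundred particles by transmission electron microscopy and compare their lengths and widths with the earlier images.

If the phase and dimensions agree, the batch can go to the composite team. Opening a much hotter flask to add powder would bring extra risk and no benefit to this job.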